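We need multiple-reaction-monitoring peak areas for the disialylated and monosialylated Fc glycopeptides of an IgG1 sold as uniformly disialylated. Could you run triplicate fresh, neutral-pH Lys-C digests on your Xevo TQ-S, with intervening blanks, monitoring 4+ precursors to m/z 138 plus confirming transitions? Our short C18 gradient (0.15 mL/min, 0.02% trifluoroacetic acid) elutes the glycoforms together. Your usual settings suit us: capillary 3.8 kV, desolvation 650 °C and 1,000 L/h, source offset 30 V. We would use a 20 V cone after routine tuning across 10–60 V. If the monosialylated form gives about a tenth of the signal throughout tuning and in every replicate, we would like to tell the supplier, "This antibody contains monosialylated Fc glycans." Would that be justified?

If the antibody really contains monosialylated glycans, I expect a reproducible signal at that precursor mass, with the right confirming transitions and a fairly steady share of the total. I need to work out whether a uniformly disialylated antibody could give me that too.

Sialic acid could be lost during preparation, but fresh, neutral digests give little opportunity for hydrolysis. The blanks cover carryover. One sialic acid separates the 4+ precursors by about 73 m/z units, so the first quadrupole will easily distinguish them despite their shared m/z 138 product.

That leaves loss between the column and the quadrupole. Sialic acid is labile, and a disialylated glycopeptide that sheds one residue while keeping its charge becomes the very precursor I am monitoring, with the same confirming transitions. Retention time would normally expose this, but these glycoforms elute together.

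Does the tuning rule it out? If collisions driven by the cone voltage caused the loss, the monosialylated share should rise between 10 and 60 V, so a flat tenth argues against that route. But the sweep leaves the capillary at 3.8 kV, the offset at 30 V and the desolvation gas at 650 °C. Loss in hot, evaporating acidic droplets, or during later ion transfer, need not depend on cone voltage. It could convert a steady fraction in every injection, and triplicates would simply reproduce it. I don't know that this happens at these settings, but their being routine does not show that they preserve this glycopeptide. A real impurity and a source artifact therefore both fit the proposed result.

Cooling the source could reveal such loss, although any remaining signal would still be ambiguous. Separating the glycoforms before ionization is more decisive. Monosialylated material already in the digest will have its own retention time, whereas material made in the source will appear exactly under the disialylated peak.

So the statement would not be justified by the planned run. I would run the same digests with a separation that resolves the two glycoforms, such as HILIC, and write to the supplier only if a distinct monosialylated peak appears, reporting the area of that peak alone.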